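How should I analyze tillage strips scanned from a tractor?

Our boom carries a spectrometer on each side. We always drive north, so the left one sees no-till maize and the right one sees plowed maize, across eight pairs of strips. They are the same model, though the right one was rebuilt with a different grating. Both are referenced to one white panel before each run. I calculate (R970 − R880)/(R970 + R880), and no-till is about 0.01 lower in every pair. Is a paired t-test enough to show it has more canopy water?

That test cannot answer your question yet, because tillage and spectrometer change together. Units with different gratings can disagree on this index even when they share a panel. A likely reason is that silicon detectors have little sensitivity at 970 nm, where stray light and leftover dark signal can distort the ratio. Just 2% in R970/R880 would account for your whole effect, and it would recur in every pair. Such offsets are poorly documented, so find out what yours is.

1. Write down the mirrors, grating and software settings for each side.
2. Mount the two heads together and trigger them simultaneously over the same patches of maize. This is the essential step. Give them equal height, field of view and smoothing, use one panel, and include lush and parched patches that cover your survey's values.
3. Treat the left unit as your standard. For each patch, work out d = left index − right index, and plot d against the average of the two.
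4. If the points form a horizontal band, add mean d to every right-side survey value. If they tilt, convert right to left using a slope and intercept from Deming regression, which allows for noise in both sensors. If bias proves negligible, no adjustment is needed.
5. Try the conversion on patches you did not fit, preferably on a later day. The leftover differences should scatter around zero.
6. Now compare the eight strip pairs. Include the conversion's uncertainty, which all strips share and which does not shrink as you add more. Accept a tillage effect only if it exceeds the combined uncertainty.

If you cannot run the heads together, say that these data cannot distinguish tillage from sensor, and measure leaf water potential to assess stress. Comparisons among strips seen by one head in one run remain valid. Check any other index separately, since disagreement at 970 nm does not establish it elsewhere, and collect overlapping readings around any future rebuild.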